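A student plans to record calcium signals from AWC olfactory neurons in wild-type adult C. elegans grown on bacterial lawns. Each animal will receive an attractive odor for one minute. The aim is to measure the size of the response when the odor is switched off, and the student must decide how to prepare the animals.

1. What would most people try first, and what goes wrong?

They would image worms directly off the lawn. Such animals show no evident rise at odor removal, even with working equipment.

2. Which preparation brings out the response?

Keep the adults on a food-free plate beforehand. Equalize time off food across groups, including time in the device.

3. Given that findings vary from lab to lab, how should the student proceed?

The student should image about ten fed and ten food-deprived adults in one session, and adopt the wait if it improves responses.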